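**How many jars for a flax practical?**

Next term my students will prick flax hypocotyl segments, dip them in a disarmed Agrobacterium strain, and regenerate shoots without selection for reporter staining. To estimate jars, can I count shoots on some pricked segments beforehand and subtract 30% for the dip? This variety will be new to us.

Include the dip in your rehearsal. A discount suits cultures with a known loss, and yours is a guess. Losses are common, but pricked immature camelina embryos (Cam139 with LBA4404/pSB1) produce over twice the shoots when also inoculated. Whether your flax responds similarly needs testing.

Grow several pricked, dipped dishes and several pricked-only dishes on identical nonselective medium containing Timentin. These counts will not predict transgenic plants, which need their own selected, screened batch. Multiply the dipped group's shoots per starting segment by the class's segment total, and buy jars for that number.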